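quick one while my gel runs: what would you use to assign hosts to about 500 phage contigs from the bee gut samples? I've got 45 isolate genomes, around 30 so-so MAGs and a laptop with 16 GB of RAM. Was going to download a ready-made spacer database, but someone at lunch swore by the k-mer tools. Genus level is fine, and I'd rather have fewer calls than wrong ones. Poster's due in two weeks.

I'd use spacers, starting with your own genomes. They give fewer wrong calls than k-mer tools, and everything below runs on your laptop in a day or two.

1. Extract spacers with MinCED. Trust a MAG's array only if the flanking genes match the bin's taxonomy, since arrays are easily misbinned. If an array's spacers all start or end with the same several bases, trim those off, as they're probably repeat sequence and will cost you real hits.
2. Add the ready-made database, checking that it covers the core bee gut genera. Fill gaps with spacers from public bee isolate genomes.
3. Search your contigs with blastn-short. Keep hits with at most one mismatch across the whole spacer (BLAST also reports partial alignments), and drop low-complexity spacers or those under 25 nt.
4. Call a genus when two or more distinct spacers agree. Mark single hits as tentative and leave conflicts unassigned.
5. BLAST the contigs against your isolates to catch prophages. Around 95% identity over several kilobases is good evidence.

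Expect plenty to remain unassigned. WIsH is a light k-mer option for corroborating tentative calls, while iPHoP is worth adding only if you can borrow a server.

Harmonize the taxonomy before counting votes, because older records list Bombilactobacillus and Apilactobacillus as Lactobacillus, creating false conflicts.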